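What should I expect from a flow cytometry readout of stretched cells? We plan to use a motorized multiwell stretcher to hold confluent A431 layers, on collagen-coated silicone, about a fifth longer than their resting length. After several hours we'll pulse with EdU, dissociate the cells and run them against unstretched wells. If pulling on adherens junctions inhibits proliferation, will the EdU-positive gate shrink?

Expect no clear shift, however you count. In these cells, the junction-dependent decrease shows up when focal adhesion kinase (FAK) is inhibited. Stretch activates FAK too, and its push toward growth probably hides the decrease.

Not every lab gets the same result, so check on your rig. Run stretched and unstretched wells in vehicle alongside both in 10 µM PF-573228, from two hours before stretching until harvest. Confirm FAK blockade and divide each stretched percentage by its unstretched match. If the drug lowers that ratio, keep it in and test α-catenin against control knockdown.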